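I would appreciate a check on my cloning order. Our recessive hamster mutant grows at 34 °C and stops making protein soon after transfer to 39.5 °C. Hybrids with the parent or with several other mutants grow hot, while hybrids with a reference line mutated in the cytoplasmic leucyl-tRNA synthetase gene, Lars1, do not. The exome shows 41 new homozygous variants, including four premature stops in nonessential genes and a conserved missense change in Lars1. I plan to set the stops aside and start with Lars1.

Your order is right. Stops in apparently dispensable genes matter when the causal gene is unknown and might be needed only at high temperature. In that situation, a null can grow in the cold, and essentiality measured at 37 °C can mislead.

Your fusions have already placed the defect in the Lars1 complementation group. Cells need this enzyme to charge cytoplasmic leucine tRNAs at every temperature, and the mitochondrial enzyme does not replace it. A null could not grow at 34 °C. The usual interpretation, a missense protein that works adequately in the cold and fails in the heat, therefore fits, as does the rapid loss of translation.

1. Confirm the substitution by Sanger sequencing of the mutant and its parent, and check that the mutant retains no wild-type allele.
2. Clone wild-type hamster Lars1 cDNA and make a matched construct carrying the substitution. Use a modest promoter, because a large excess of partly active enzyme can support growth.
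3. Introduce each construct, and an empty vector, into the mutant. Select the cells at 34 °C and check that the two proteins are expressed at similar levels.
4. Plate equal numbers at 34 and 39.5 °C, with the parent alongside. Measure labeled amino acid incorporation over the first few hours, and score colonies and morphology later. Keep the medium identical throughout, since extra leucine can mask some defects in this enzyme.
5. Accept the variant as causal if wild-type cDNA restores translation and growth in the heat while the mutant construct and empty vector do not.
6. If you want to describe the enzyme itself as heat-labile, compare leucine charging activity in mutant and parental extracts before and after warming.

There is no reason to buy cDNAs for the four truncated genes for this experiment.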